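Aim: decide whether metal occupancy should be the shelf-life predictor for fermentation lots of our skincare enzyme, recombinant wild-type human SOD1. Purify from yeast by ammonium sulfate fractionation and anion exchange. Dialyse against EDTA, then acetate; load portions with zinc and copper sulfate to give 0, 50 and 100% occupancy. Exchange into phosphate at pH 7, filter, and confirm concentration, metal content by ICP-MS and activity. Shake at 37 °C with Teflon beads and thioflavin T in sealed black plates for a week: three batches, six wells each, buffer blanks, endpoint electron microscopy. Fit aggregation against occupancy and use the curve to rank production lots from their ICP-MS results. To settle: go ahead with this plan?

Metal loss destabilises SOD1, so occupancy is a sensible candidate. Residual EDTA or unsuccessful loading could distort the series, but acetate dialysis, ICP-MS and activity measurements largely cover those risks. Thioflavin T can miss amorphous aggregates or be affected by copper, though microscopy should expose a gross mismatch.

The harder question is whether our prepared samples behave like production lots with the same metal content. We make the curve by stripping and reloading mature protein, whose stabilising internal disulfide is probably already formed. Each chain also has two cysteines outside that bond, so what happens to them when we add copper sulfate? Cells deliver copper in tightly bound form, whereas we supply free ions in aerated solution, where they can catalyse thiol oxidation. These cysteines are not metal ligands, so an oxidised enzyme could still show full occupancy and normal activity.

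That matters because free thiols can help SOD1 aggregate by linking chains. If they are converted to unreactive forms, reloaded protein might resist aggregation for a reason that we would wrongly credit to bound metal. The modification would probably rise with copper dose and recur in all three batches, giving a convincing curve that overstates the stability of yeast-metallated lots. This is a risk rather than a certainty, but none of our checks addresses it.

I would hold off ranking lots and make two additions. We should count free thiols with maleimide-PEG before stripping, after stripping and after reloading, and test aggregation of as-isolated protein with measured metal content. If thiols are lost or that protein falls off the curve, we build the calibration from as-isolated lots.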